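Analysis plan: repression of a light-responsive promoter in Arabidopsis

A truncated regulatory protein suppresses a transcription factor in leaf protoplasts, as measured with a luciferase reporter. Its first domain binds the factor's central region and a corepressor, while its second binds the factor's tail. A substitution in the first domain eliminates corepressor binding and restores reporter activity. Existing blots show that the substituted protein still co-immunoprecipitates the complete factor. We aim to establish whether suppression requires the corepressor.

The primary analysis will determine whether the substitution preserves each contact with the factor. The existing blots cannot settle this, because tail binding could recover the complete factor even if central binding were gone.

1. We will immunoprecipitate the original and substituted regulators with complete factor, factor lacking the tail, and factor lacking the central region. Input blots and an empty-vector control will accompany each set. The tailless factor is the decisive sample because it depends on the domain we mutated. A deletion will count as informative only if the original regulator binds it.
2. These comparisons will use the same regulator constructs as the reporter assay. Selectivity in an isolated domain may not carry over to a longer protein.
3. We will disable the regulator's tail-binding site and measure suppression. Continued suppression would make that contact dispensable, but would not establish corepressor sequestration, since central binding remains.
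4. We will score shorter regulators for factor binding, corepressor binding and suppression. Suppression without corepressor binding would argue against simple titration for that construct. Factor binding alone will not be taken as evidence of suppression.
5. We will test whether deleting the central region makes the factor insensitive, using otherwise matched constructs with measurable baseline activity. An unrelated reporter controlled by the same corepressor will test for general disruption.

We will attribute the phenotype to corepressor binding only if both factor contacts survive individually. If one is lost, we will report that the substitution disrupts corepressor binding and a factor contact, and that either or both may be required. If the deletions are uninformative, we will report dependence on the residue and leave the mechanism open.

These qualitative overexpression assays establish neither affinity nor direct contact. Findings from shorter regulators will not exclude a corepressor contribution in the longer one.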